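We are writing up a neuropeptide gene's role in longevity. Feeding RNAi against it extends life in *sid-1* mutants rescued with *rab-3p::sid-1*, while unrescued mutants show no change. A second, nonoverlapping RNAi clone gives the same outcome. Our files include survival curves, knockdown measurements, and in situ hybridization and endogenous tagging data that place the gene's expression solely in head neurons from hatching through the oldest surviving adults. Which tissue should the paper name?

The answer follows from the two conditions a cell must meet for RNAi to remove a gene product.

First, the cell must respond to the double-stranded RNA. Call the cells that do so at any point during the assay R. Second, it must express the target. Call those cells E. The knockdown behind a survival difference must lie in the overlap of R and E.

With this strain, R cannot be assumed to contain only neurons, since the *rab-3* promoter can drive intestinal expression from around the fifth day of adulthood. For a target also made in the gut, the overlap could then include two tissues, and the survival curve could not distinguish them.

Your expression data, however, restrict E to head neurons throughout life. Adding intestine to R leaves the overlap unchanged, because the intestine has no target transcript to lose. Agreement between nonoverlapping clones also argues against silencing of an unintended gene.

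Compare the curves with the usual log-rank test and report that reducing this neuropeptide in neurons extends lifespan. An intestinal knockdown experiment is unnecessary.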